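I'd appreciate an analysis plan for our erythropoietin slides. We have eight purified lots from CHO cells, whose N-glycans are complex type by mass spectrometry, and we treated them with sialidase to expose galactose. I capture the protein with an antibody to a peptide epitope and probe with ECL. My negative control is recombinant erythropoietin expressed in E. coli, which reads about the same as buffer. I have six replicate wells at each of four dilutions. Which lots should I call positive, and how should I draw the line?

These signals arise when the printed antibody holds erythropoietin in place and ECL binds exposed galactose on it. Background comes from the slide, nonspecific sticking and the antibody's own glycans. A good negative control reproduces that background without binding the lectin itself.

Controls can fail when they come from yeast. A glycoprotein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, sometimes giving more ECL or GSL-1 signal than a galactosylated form, which lifts the cutoff above real positives. Findings differ between labs, so any control should be checked against buffer.

Your control comes from E. coli, so it is unglycosylated, and it has already passed that check. Your lots carry complex glycans, so there is no reason to suspect a mannose-related signal there either. Go ahead with the ordinary analysis.

1. Confirm that the capture antibody's glycans were oxidized and blocked, and that all wells had the same washes and scanner settings.
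2. Subtract local background from each spot, and average the spots within each well.
3. Probe parallel wells with a second erythropoietin antibody to confirm that the control and the lots are captured in comparable amounts.
4. Plot ECL signal against input, and choose a dilution at which the lots' signals are still rising. Saturated wells can distort comparisons.
5. At that dilution, calculate the mean and standard deviation of the six control wells. The cutoff is the mean plus three standard deviations.
6. Call a lot positive when its mean exceeds the cutoff. Repeat any lot whose replicates straddle the line.
7. Report each lot's mean and spread, together with the dilution, the cutoff and the control's source.

With the mass spectra supporting the glycan assignment, you can read a positive as exposed galactose after sialidase treatment. There is no need to replace your control.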